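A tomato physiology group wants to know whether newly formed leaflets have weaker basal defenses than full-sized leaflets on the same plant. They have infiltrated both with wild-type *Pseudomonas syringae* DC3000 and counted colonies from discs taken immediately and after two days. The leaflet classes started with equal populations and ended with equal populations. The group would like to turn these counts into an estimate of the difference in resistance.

Most people would subtract the final log counts and call the result the resistance difference. A simple model shows what that assumes.

Write final mean log₁₀ CFU/cm² as L = A − fR, where A is the population reached without defense, R is resistance, and f is the fraction the bacterium leaves working. If both ages share A and f, then

D = L(young) − L(mature) = f × [R(mature) − R(young)].

Thus D vanishes when resistance is equal, but also when f approaches zero. DC3000 probably lowers f through coronatine, which dampens salicylic acid defenses. In Arabidopsis, wild-type counts can match across ages while a coronatine-deficient mutant grows better in young leaves.

To separate the possibilities, infiltrate an existing coronatine-deficient mutant and its parent into both leaflet classes. Confirm equal starting counts, sample at 48 hours, and run three independent experiments. Estimate each D with a confidence interval and test age × strain. A positive mutant D beside a near-zero parental D reveals hidden resistance.

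Evidence is mixed even in Arabidopsis, so use this pairing to check whether tomato shows masking at all.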